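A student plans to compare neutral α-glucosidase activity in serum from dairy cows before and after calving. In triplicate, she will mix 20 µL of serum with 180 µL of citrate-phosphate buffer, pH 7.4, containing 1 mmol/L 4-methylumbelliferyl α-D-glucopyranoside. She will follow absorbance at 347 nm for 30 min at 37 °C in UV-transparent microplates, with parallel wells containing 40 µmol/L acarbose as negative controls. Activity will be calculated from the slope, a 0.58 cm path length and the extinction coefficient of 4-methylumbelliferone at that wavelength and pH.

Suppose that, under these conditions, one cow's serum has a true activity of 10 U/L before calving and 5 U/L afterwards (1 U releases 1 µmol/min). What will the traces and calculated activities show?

We usually read this substrate by fluorescence after adding alkali, which makes the product easy to distinguish. Reading absorbance at pH 7.4 relies on the two forms still differing enough, so let's check that.

The substrate shares the coumarin ring and is present at 0.9 mM, so its absorbance could matter. But the glucoside peaks near 317 nm and falls steeply by 347 nm. Free methylumbelliferone has a pKa near 7.8, so roughly 30% is the strongly absorbing anion, which peaks near 360 nm. As rough estimates, we have 6,000–7,000 per molar per centimetre for product and around 1,000 or less for substrate. That gives a background of up to about half an absorbance unit, plus some from serum, which remains readable. Each cleavage also removes a substrate molecule, so using the product coefficient alone reads slightly low, perhaps by 5–15%. Masking would require nearly equal coefficients, and the proportional error is the same in both samples.

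Is there enough signal without exhausting the substrate? After tenfold dilution, we make 1 and 0.5 µM product per minute. Even the faster reaction uses only about 3% of the substrate in 30 minutes.

We should see two nearly straight rising traces on a raised baseline, gaining roughly 0.1 and 0.05 absorbance units, with nearly flat acarbose traces if inhibition is complete. Calculated activities should be close to, or slightly below, 10 and 5 U/L, with the halving preserved. Subtracting the substrate's measured coefficient from the product's would remove the small bias.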